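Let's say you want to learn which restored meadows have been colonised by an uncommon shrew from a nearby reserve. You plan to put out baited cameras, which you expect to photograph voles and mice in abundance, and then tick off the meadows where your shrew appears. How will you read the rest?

All those voles won't tell you. Cameras can excel with other mammals yet confirm a resident, such as the Julia Creek dunnart, roughly a tenth as often as traps. Experience differs among labs, so test your shrew in the reserve, alternating cameras and live traps with equally fresh bait. Shrew detections per working device-night give p, and your chance over n nights is 1 − (1 − p)^n. If that is high for cameras, use them. If traps do clearly better, trap. If it is low for both, add nights before calling any meadow uncolonised.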